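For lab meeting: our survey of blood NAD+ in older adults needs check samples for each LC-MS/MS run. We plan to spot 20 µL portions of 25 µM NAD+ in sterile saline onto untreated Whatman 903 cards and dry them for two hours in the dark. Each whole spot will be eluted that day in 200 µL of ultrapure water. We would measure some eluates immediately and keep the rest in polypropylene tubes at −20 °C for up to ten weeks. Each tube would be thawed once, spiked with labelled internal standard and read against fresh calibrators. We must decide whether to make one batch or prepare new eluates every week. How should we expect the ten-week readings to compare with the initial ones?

I would start by asking what could consume NAD+ in these tubes. In blood I would worry about enzymes such as CD38 and about interconversion with NADH, but these spots contain only NAD+ and sterile saline. The untreated card supplies no lysis chemicals, and eluting the same day leaves little opportunity for microbial growth.

Could it break down without enzymes? NAD+ is vulnerable to heat and alkali, whereas these eluates should be near neutral or slightly acidic, and frozen. Freezing concentrates solutes, but there is no phosphate buffer to crystallise and shift the pH. Each tube is also thawed only once.

Might it disappear onto surfaces? At full recovery, the concentration would be 25 µM × 20/200 = 2.5 µM, and such a polar molecule should have little affinity for polypropylene at that level. Any loss during drying or elution affects the initial and stored portions alike, while taking the whole spot removes punching bias.

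If the readings matched, could I be missing real decay? That could happen if the reference aged alongside the samples, but the calibrators are fresh and the internal standard goes in after thawing. The label should also correct for instrument drift and suppression by salt. Hydrolysis to nicotinamide and ADP-ribose changes the mass, so those products would not be counted as NAD+.

Would weekly preparation buy anything, then? I think it would mainly add spotting and elution variability to a sample whose job is to stay constant.

I would make one batch, pooling the eluates before dividing them into single-use tubes. I expect the ten-week readings to match the initial ones within ordinary between-run precision, and I am fairly confident of that, since nothing in this preparation offers a plausible route to substantial loss.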